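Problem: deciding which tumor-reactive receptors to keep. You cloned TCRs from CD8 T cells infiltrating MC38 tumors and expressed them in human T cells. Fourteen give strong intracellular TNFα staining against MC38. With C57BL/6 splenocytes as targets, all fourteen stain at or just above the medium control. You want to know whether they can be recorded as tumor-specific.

Do not clear them on TNFα alone. A self-reactive TCR can give almost no TNFα against splenocytes while clearly triggering degranulation. The likely reason is that normal cells present less antigen, and degranulation takes less stimulation than cytokine production. Repeat the test with the degranulation marker CD107a as the primary readout.

1. Express mouse CD8α and CD8β with each TCR, since human CD8 works poorly with mouse MHC.
2. Plate all candidates and several irrelevant TCRs with medium, MC38 and dye-labeled splenocytes, both fresh and cultured. Cultured cells can reveal this reactivity, though a role for culture stress is unproven.
3. Titrate a known peptide onto splenocytes with its matching TCR to find where each marker disappears. A saturating dose says nothing about weak responses.
4. Add fluorescent anti-human CD107a as coculture begins, because surface exposure is brief. One hour later, add brefeldin A and monensin. Monensin preserves the internalized antibody's signal.
5. At five hours, stain for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Gate on live, dye-negative human cells carrying the introduced TCR and coreceptor.
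6. For each marker, subtract the higher of two backgrounds: that TCR in medium, or irrelevant TCRs on matched targets. Call self-reactivity when either marker reproducibly exceeds background by three standard deviations of the negative controls. **CD107a alone is enough.** Do not reuse TNFα fold-change cutoffs, because the backgrounds differ.
7. Confirm weak positives by blocking or deleting MHC class I.

Record a TCR as provisionally tumor-specific only if both markers are negative on splenocytes and the controls work. Evidence for the gap between markers is limited, so how often TNFα misses is unknown. A negative result does not cover other tissues, and a positive one does not prove toxicity in mice.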